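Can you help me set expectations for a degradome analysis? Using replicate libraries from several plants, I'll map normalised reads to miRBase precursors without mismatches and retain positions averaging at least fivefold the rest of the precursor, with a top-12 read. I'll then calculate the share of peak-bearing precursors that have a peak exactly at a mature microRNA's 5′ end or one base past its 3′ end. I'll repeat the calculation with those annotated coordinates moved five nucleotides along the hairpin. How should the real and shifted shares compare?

A degradome read marks the 5′ monophosphate end of an RNA, usually a polyadenylated one. When DCL1 cuts a primary transcript, the downstream piece keeps its tail and gains just such an end. Cuts bounding the mature microRNA therefore give reads starting at its first base or one base past its last, exactly the positions you are scoring.

Random decay also leaves 5′ monophosphates, and a fivefold cutoff will admit some of those ends, especially on sparsely covered precursors where a few reads make a peak. But decay has little reason to prefer an annotated boundary to a position five bases away. If there were no processing signal, both shares would be low and similar. As a rough guide, two target positions on a 150-nucleotide precursor with one to five random peaks give a hit rate of about 1–7%. Even twelve peaks give only about 15%. The threshold will change your absolute percentages, but both calculations use the same peaks and denominator, so noise mainly dilutes the contrast rather than creating it.

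Could real cleavage fill the shifted positions instead? Imprecise processing and annotation errors mostly displace ends by one or two bases, the opposite strand's cuts are staggered by two, successive DCL1 cuts are about 21 apart, and microRNA-guided slicing falls about ten bases in. A five-base shift avoids most of these, so only occasional hits should result.

You should expect the real share to be clearly higher, probably by severalfold. Roughly, I would anticipate tens of percent at the annotated coordinates and a few percent to around ten after shifting, varying with species, depth and annotation quality. The real share will fall short of 100% because some intermediates are short-lived and some miRBase entries are doubtful. That excess is good evidence that your peaks capture precise microRNA processing.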